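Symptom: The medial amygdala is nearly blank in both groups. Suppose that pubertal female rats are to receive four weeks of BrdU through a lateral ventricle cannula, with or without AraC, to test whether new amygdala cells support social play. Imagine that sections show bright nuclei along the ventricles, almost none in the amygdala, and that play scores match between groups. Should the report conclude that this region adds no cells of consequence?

Cause: This pattern is expected with ventricular delivery. In rats, it gives little lateral BrdU labeling even over four pubertal weeks, and AraC leaves medial amygdala counts about unchanged. Both drugs probably reach effective levels only near the ventricles.

Action: Move BrdU to daily intraperitoneal injections for all groups throughout treatment. The customary range is 50–200 mg/kg, and the right dose is the lowest that gives reliable counts without impairing growth. Treat the counts as relative.

Then test a few AraC and vehicle rats at the planned age, dose and duration. Count the amygdala and a periventricular positive control, and calculate 1 − (mean AraC count ÷ mean vehicle count) for each.

The amygdala count must fall before the play experiment proceeds. When neither count falls, review the pump, dose and sample size. When only the control falls, try local infusion and verify its effect on the amygdala count.

Decision: Draw no conclusion about the presence or function of new amygdala cells from the blank sections, and repeat with systemic labeling and verified knockdown.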